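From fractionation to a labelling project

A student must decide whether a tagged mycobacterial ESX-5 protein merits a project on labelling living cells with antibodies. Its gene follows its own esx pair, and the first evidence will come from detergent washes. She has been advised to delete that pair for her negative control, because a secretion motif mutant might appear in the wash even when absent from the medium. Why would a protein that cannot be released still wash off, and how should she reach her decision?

The reason is unsettled, although the behaviour itself is clear. For one ESX-5 substrate with its own esx pair, expressed in Mycobacterium marinum, a YxxxD/E mutation abolishes release and leaves the protein extractable with Genapol. Deleting the pair makes it undetectable in both medium and extract, while it remains in the cells. Motif mutants of LipY and PE25 behave differently, so with a new protein, release and extractability must be measured separately.

Two explanations fit. The motif mutant may still reach the surface, with the Esx pair required for both delivery and release. Alternatively, Genapol may draw on an envelope pool that has not finished export, and the deletion may reduce expression or stability enough to lose that pool. Under either, absence from the medium does not qualify a mutant as an extraction control. Because the second remains possible, even an empty deletion extract does not prove that antibodies can reach the protein.

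The work proceeds as follows.

1. Grow the intact construct and the pair deletion side by side.
2. Harvest the cells and precipitate the supernatants with TCA.
3. Rotate intact cells in 0.5% Genapol X-080 in PBS for 30 minutes at room temperature, and separate the extract from the cells.
4. Blot cells, supernatant and extract together. Probe for the tag, for GroEL as the lysis marker, and for PE_PGRS as the secretion and extraction marker.
5. Compare the deletion with a dilution series of the intact sample. At matched cellular substrate levels, only the intact construct should give an extract band. If the deletion also gives one, or is too weakly expressed, try an ESX-5 mutant next.
6. Stain intact bacteria, since this project depends on exposure.

The student should commit to the labelling project when the intact construct gives both an extract band and whole-cell staining that her negative control lacks.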